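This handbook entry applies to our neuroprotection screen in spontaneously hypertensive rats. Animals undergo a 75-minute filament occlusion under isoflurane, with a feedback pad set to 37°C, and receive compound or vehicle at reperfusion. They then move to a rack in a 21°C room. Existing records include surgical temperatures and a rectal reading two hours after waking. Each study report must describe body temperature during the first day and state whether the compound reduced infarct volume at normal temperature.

Rats regain consciousness after isoflurane before they regain full temperature control. The anesthetic dilates skin vessels and suppresses heat production, so neither the surgical pad nor rapid clearance ensures a warm recovery.

1. Plan for a fall of 2–3°C in unwarmed animals, including vehicle controls. Expect about 34.5°C roughly 45 minutes after waking, with a return over a few hours. Group means will be slightly shallower because troughs occur at different times.
2. Do not count on stroke fever. This strain may average only 37–38°C after occlusion even with warming. Fever can follow hypothalamic ischemia, which depends on the filament and occlusion duration, so look for it in our preparation.
3. Pilot recovery in sham and stroke animals with implanted loggers sampling about every five minutes. Our two-hour check can miss the trough entirely. The expected dip rests on limited data from rats without stroke, so it needs confirming after occlusion.
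4. Record air temperature beside the cages. Heat loss depends on conditions at the rack, which may differ from the thermostat setting.
5. Place every cage half over a 37°C mat for about six hours. This is the main protection against cooling, and the unheated half lets the rat choose its position.
6. Calculate each animal's minimum, time to minimum, and time below a preset threshold of 36°C. Compare treatments and inspect absolute values, because matching groups may both be hypothermic.
7. Continue logging through 24 hours and extend warming when needed. An occasional rat falls below 35°C after the mat is removed.
8. Claim a normothermic benefit only when the logs support it. Cooling protects the brain and may enhance a drug even when all groups cool equally, although this remains an unproven explanation for conflicting drug results.

Repeat the pilot whenever the strain, anesthetic, room, or occlusion procedure changes.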